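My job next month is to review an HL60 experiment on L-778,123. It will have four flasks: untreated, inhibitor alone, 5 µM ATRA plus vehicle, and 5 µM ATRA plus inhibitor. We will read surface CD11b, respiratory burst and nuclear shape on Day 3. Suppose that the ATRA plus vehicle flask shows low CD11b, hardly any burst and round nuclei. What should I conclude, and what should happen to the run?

Those three signs can mislead when HL60 cells spend the whole induction in L-778,123. Under that exposure, the cells look uninduced even though ITGAM, ITGB2 and JAML are strongly expressed, and I would need transcripts and a 24-hour washout before speaking of a block.

The flask in question, however, gets only ATRA and vehicle. It contains no inhibitor to separate those readouts from the transcriptional program, and none to wash away. By Day 3 it should have raised CD11b, a clear burst and nuclei with about three lobes. If all are missing, the ordinary reading holds, and induction has failed.

I would handle it like any failed positive control.

First, I will compare it with the untreated flask, using the same live-cell gate and instrument settings, to record whether the response is weak or absent.

Second, I will check the bench record and dilution to confirm that ATRA went in at 5 µM and that the solvent concentration was correct.

Third, I will check the age and storage of the ATRA. It is sensitive to light and oxidation, so a fresh, light-protected stock is the first thing to try.

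Fourth, I will review viability, seeding density, passage number and mycoplasma status, and thaw an earlier vial if the culture looks doubtful.

Fifth, I will set aside the inhibitor comparison from that run. Without a working induction control, I cannot attribute a poor response in the neighboring flask to the drug.

Finally, I will induce a small culture with fresh ATRA plus vehicle beside an untreated one, and read the same three assays on Day 3.

My decision in that event is to log a failed induction and repeat the full experiment once the control differentiates normally.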